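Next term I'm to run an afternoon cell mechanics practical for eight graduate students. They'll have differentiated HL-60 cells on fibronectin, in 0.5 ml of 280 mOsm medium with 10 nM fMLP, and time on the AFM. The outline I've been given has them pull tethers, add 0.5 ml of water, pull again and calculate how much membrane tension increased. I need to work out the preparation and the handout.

The outline promises an increase that the students may never see. With stimulated, attached HL-60 cells, 140 mOsm leaves polarity intact and tether force not detectably higher. At 70 mOsm, force goes up by roughly half and polarity is lost. Other labs don't all find the same thing, so I'll rehearse with our cells and say so in the handout.

I need three kinds of dish, receiving 0.5 ml of water, 1.5 ml of water or isotonic medium. All additions will contain 10 nM fMLP. I'll follow the same cells before, right after and five minutes after addition, keeping single tethers that break within 15 seconds.

If the milder shock raises force, it can be our demonstration dose. If only the stronger does, I'll find the mildest intermediate that works. If neither does, I'll check the assay and try stretch.

Students will calculate the apparent tension ratio as the force ratio squared, assuming constant bending rigidity. I'll have them compare two doses with the control, and reword the question to ask which dose raises tension.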